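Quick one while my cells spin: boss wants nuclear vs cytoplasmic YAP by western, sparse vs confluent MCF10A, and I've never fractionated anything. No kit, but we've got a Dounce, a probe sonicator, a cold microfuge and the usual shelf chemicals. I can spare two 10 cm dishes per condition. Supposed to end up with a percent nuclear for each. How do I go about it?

Use a quick NP-40 lysis and spin (the REAP method), because YAP can leak from nuclei during hypotonic swelling and Douncing. Start with attached cells, since trypsinizing changes YAP localization. If the ones spinning are for this experiment, replate them and harvest at about 20 to 30% coverage versus two days past confluence, with matched feeding times.

Rinse twice with ice-cold PBS, scrape in 1 mL and spin for 10 seconds in the cold microfuge. Pool both sparse dishes and take a similar-sized pellet of confluent cells. Resuspend each in 300 µL of cold PBS with 0.1% NP-40 and protease and phosphatase inhibitors, pipetting five times with a P1000. Save 100 µL as whole lysate.

Spin the remaining 200 µL for 10 seconds at about 10,000 g and keep the supernatant as cytoplasm. Wash the pellet once in 500 µL of the same buffer, spin again and resuspend to 200 µL as nuclei. Add one-third volume of 4x Laemmli to everything, briefly sonicate the whole and nuclear samples, and boil for five minutes.

Load equal volumes of the three samples, around 20 µL, because equal protein would overrepresent the nuclei. Using unsaturated bands on one membrane, percent nuclear is 100 × N/(N + C), and N plus C should roughly match the whole lysate.

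Probe for lamin A/C or histone H3 as the nuclear marker and tubulin as the cytoplasmic one. Tubulin in the nuclei usually means incomplete lysis, likeliest in confluent sheets, so pipette more or try 0.2 to 0.3% NP-40 for both conditions.

Expect more nuclear YAP in sparse cells, and repeat on three separate days. Leakage makes the percentages likely underestimates, so seed a few coverslips now for an immunofluorescence check.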